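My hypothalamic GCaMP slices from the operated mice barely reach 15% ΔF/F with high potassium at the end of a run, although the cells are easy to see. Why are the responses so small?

My best bet is a high baseline, since healthy GCaMP cells are usually fairly dim at rest. Bright cells may already be loaded with calcium from slicing damage or a long run. Tissue background also shrinks ΔF/F, as can overexpression if you injected virus. If these are arcuate kisspeptin cells after gonadectomy, even healthy ones can be much brighter at rest, shrinking ΔF/F or clipping peaks, so compare with shams at one nonsaturating setting.

First subtract a nearby cell-free region and recalculate. Then give a fresh slice 30 to 50 mM KCl for a minute, allowing for perfusion lag and checking that no pixels saturate.

A large early response points to rundown, so shorten runs and reduce the light. Weak responses with filled nuclei suggest overexpression, so dilute the virus three- to fivefold and image at about three weeks. If cells look swollen or blebbed, try NMDG recovery and check oxygenation. Measure the dim cells too, as they often respond best.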